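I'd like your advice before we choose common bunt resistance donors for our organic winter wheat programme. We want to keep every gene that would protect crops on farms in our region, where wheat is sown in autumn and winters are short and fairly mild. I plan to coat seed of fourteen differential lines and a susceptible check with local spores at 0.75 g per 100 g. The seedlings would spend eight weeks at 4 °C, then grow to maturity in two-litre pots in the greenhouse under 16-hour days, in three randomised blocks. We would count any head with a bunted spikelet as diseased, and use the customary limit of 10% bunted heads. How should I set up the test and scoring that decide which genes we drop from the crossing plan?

Your costly mistake would be discarding a gene that works on farms, so the question is whether this test could fail a useful line.

Local spores address the relevant races, and the susceptible check will expose poor infection. A heavy spore coating helps prevent escapes. Counting partly bunted heads is strict but sensible, since they still contaminate grain.

The environment is harder to dismiss. Expression of some bunt resistance depends on temperature and plant development. Eight weeks at a constant 4 °C followed by long greenhouse days differs from your short, mild winter, and might let the fungus reach the growing point in lines that would stop it outdoors. A heavily infected check would not reveal that. The customary 10% limit classifies virulence, but does not establish that pot results predict farm protection.

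Numbers matter too. Heads on one plant tend to share its fate, so plants are the safer unit. Assuming five per pot and one pot per block, you have 15 per line, and two fully diseased plants give 2/15 = 13%. With 75 plants, the same two would give under 3%. Small pots could thus condemn a good line by chance, while more pots would still leave the environmental doubt.

I would let an inoculated field nursery decide. Sow all fifteen entries locally at the normal autumn date, in three randomised blocks of about 100 plants per entry, keeping your spore dose and head scoring. Drop a gene only if its line clearly exceeds 10% in two seasons, and count a season only if the check reaches about 50%. Meanwhile, drop nothing on greenhouse results alone.

I expect the strongest resistances to hold in both settings and some others to look worse in pots. I am only moderately sure of that discrepancy, but confident that the field is the sounder basis for discarding donors.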